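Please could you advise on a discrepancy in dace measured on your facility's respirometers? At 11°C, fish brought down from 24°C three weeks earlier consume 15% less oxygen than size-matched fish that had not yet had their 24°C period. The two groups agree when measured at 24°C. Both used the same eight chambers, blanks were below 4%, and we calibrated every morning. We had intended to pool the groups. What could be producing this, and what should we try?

The most likely explanation is that the fish brought down from 24°C have not finished acclimating. Many fish compensate for cold by gradually raising their metabolic capacity, which can take longer than three weeks at 11°C. Adjustment is faster in the warm, which would explain the agreement at 24°C. Shared chambers, small blanks and daily calibration make an equipment fault unlikely.

Feeding and condition come next, as recently cooled fish often eat less and may have used reserves while warm. Compare food intake and mass changes, and standardise fasting at about 48 hours. Habituation is also possible if these fish were on their second visit to the chambers at 11°C. Recalculate your existing traces using the lowest 20% of readings after settling. If the gap disappears, activity or stress was probably responsible.

The direct test is to keep the cooled fish at 11°C and remeasure at six and eight weeks, alongside fish kept cold with equal chamber experience. Convergence would support slow acclimation and give you the holding time for future runs. If the gap persists, use separate groups for each temperature, or run all fish cold first, keeping some at 11°C to check for time effects.

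Please don't pool the 11°C values as they stand, because averaging the orders only halves a one-way carryover and would overstate the temperature effect. You can still analyse everything in one model, with temperature, order, their interaction and log body mass, plus fish as a random effect. Contrast the orders at each temperature, and estimate the mean temperature effect from first-round measurements only.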